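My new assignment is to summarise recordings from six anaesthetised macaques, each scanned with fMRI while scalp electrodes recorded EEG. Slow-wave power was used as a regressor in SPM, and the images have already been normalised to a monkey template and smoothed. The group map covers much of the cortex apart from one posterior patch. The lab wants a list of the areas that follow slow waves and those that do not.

Before listing that patch, I need to know whether it was tested. Electrode leads may dim cortex enough for SPM to mask it out, and one monkey's gap becomes everyone's. I will compare the individual and group masks with the anatomy, mean images and lead positions. If signal survives in excluded cortex, I will multiply each animal's volumes by G / M, the across-animal mean image over its own, skipping near-zero denominators, and refit. This is unproven in monkeys, so I will recheck coverage and mark anything unrecovered as not assessable.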